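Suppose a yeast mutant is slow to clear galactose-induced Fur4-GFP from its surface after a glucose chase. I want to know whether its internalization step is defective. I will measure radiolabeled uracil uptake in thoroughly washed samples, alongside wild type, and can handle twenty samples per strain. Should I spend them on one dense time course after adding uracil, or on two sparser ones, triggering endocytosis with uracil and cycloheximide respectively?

**Best answer:** Competition from unlabeled uracil in the medium is the obvious worry, but your washes cover that. The harder problem is that surface activity reflects both departures and returns. However densely you sample, quick return can pass for slow departure, so uracil alone could make you blame internalization for a sorting defect.

Run both. Uracil permits Fur4 recycling, whereas cycloheximide, for unknown reasons, makes it undetectable even in vps37Δ cells, which normally recycle well. Confirm this with your construct by refeeding carbon-starved vps37Δ cells glucose with and without the drug.

Then give your strains either 40 µg/ml uracil or 0.1 mg/ml cycloheximide for up to two hours. Plot percentage of initial uptake on a log scale against time. A shallower mutant slope in cycloheximide points to impaired internalization. Matching slopes, with a delay only in uracil, point to increased recycling, though a subtle internalization defect remains possible. Since the triggers differ, also check that surface Fur4 is ubiquitinated normally.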